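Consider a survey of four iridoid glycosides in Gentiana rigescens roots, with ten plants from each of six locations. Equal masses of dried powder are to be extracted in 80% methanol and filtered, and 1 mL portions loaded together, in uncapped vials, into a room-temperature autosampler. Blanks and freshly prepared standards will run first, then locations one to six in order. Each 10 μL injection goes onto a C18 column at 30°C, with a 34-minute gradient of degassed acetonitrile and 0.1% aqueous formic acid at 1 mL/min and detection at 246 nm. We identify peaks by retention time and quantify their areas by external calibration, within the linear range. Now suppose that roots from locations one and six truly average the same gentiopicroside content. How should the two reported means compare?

Your run order ties location to time spent in the autosampler, so it is worth working out the wait. Sixty injections at 34 minutes take at least 34 hours, and location six is injected about 28 hours after location one, or longer with re-equilibration.

Drift in retention or detector response could look like a location effect. With a thermostatted column and degassed solvents, though, I would expect area drift of roughly a percent or two, and the dominant gentiopicroside peak would be hard to misidentify.

Evaporation is much more serious. Each vial holds only 1 mL of mostly methanol, open to room-temperature air, and gentiopicroside stays behind as the solvent leaves. Losing 100 μL raises its concentration by 11%, and losing 300 μL raises it by 43%. Losses of that order are plausible over a day, although the rate depends on the vial opening and airflow. The injector still takes 10 μL, so the area rises accordingly. Your standards run fresh at the start and cannot correct for this, and the chromatograms will look normal.

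Location six should therefore report a higher mean than location one, roughly by ten to several tens of percent, despite their equal true contents. You should also see a spurious upward trend across the locations between them. Use septum caps, cool the tray if you can, randomize locations through the sequence, and reinject a standard every ten or so samples. With those changes, the two means should agree within sampling error.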